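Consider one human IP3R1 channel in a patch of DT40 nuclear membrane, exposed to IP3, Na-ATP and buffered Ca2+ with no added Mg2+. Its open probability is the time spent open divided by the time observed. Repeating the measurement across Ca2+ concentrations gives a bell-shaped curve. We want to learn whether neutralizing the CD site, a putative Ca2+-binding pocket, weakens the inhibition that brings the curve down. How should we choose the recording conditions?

One would ordinarily maximize openings with 5 mM Na-ATP, but this wrongly assumes that ATP leaves the difference between genotypes intact. Write that difference at free Ca2+ concentration c and Na-ATP concentration a as

D(c, a) = Po,mutant(c, a) − Po,wild type(c, a).

Weakened inhibition makes D positive where wild type falls, with D near zero through the rise and peak. For CD-site mutants, D can vanish at a = 5 mM yet be positive at a = 100 µM when c exceeds 10 µM. Raising IP3 from 1 to 10 µM does not restore the double mutant's missing difference.

It follows that a is the variable to change. Measure D chiefly at 100 µM Na-ATP with 1 µM IP3, and again at 5 mM. Lowering a moves the peak from submicromolar values to about 1–10 µM, so c must run from activating levels to well above that range. ATP also binds Ca2+, so c must be calculated and measured for each mixture.

Finally, subtract only at equal a. Report both curves, and conclude that inhibition is weakened if either shows positive D confined to the falling limb.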